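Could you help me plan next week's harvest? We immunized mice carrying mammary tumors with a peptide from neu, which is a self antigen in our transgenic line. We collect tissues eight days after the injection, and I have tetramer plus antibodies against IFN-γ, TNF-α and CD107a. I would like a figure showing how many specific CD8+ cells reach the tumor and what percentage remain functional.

I would drop that percentage, because tetramer may not give you a valid total. So soon after priming against self, it can miss enough tumor cells that IFN-γ producers outnumber binders, even when those producers are impaired.

Bleed and perfuse the mice, then split each tissue. Stain half with tetramer, unstimulated. Give the rest about 1 µg/mL peptide for five hours, adding brefeldin A at hour one. Keep cells with dim CD3 or CD8 in your gates.

Your first panel should show both frequencies after background subtraction. Divide the tetramer value by the IFN-γ value, and suspect undercounting if tumors fall below one while blood stays close to it. This pattern has little evidence behind it and may differ for neu. Neither assay catches everything.

Make the second panel about quality. Titrate peptide tenfold, normalize to each sample's top dose, and verify a plateau. Weaker midrange responses mean lower avidity. Among IFN-γ producers, compare brightness, TNF-α and CD107a with blood and spleen. Finally, digest some spleen alongside the tumors to check for processing damage.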